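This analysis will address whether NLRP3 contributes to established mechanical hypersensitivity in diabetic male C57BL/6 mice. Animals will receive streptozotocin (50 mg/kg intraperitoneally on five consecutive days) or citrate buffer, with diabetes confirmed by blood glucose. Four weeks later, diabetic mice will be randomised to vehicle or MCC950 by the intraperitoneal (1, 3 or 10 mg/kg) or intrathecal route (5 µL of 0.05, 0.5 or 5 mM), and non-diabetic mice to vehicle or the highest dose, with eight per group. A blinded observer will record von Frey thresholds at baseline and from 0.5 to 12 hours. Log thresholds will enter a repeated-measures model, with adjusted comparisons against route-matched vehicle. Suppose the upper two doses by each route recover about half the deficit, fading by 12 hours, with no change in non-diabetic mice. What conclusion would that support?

My main question is whether MCC950 could relieve hypersensitivity through something other than NLRP3. It inhibits NLRP3 at nanomolar concentrations in cells, whereas other activities, such as carbonic anhydrase inhibition, need roughly micromolar levels or more. The intrathecal doses could reach those briefly: 2.5 to 25 nmol in roughly 40 µL of cerebrospinal fluid gives tens to hundreds of micromolar before clearance. However, 3 mg/kg systemically also works, and that is a modest dose with much lower free exposure. An unintended target would have to explain comparable relief by both routes, so I find NLRP3 the likelier explanation.

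I also wonder about sedation or motor impairment, but anything strong enough to recover half the deficit should raise thresholds in non-diabetic mice too, and it doesn't. Fading by 12 hours fits clearance of a reversible inhibitor.

I would conclude that the result provides good pharmacological support for ongoing NLRP3 activity contributing to established mechanical hypersensitivity in these diabetic males. Intrathecal efficacy at roughly 1 µg suggests a spinal or dorsal root ganglion site, without distinguishing them. Loss of the drug effect in Nlrp3-deficient mice would strengthen the attribution, but the conclusion is reasonable as it stands.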